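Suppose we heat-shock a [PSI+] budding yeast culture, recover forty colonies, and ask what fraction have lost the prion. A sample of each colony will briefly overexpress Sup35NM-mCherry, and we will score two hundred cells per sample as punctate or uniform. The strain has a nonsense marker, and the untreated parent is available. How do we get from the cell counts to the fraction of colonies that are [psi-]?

Most people would first divide the number of uniform-looking colonies by forty. To see what that measures, let L be the true fraction that lost the prion, and let s be the chance that a colony retaining it is scored as punctate. Setting new aggregation aside, a colony looks uniform either because it lost the prion or because the reporter missed it. The expected uniform fraction is therefore

U = L + (1 − L)(1 − s).

U tracks L when s is near one. But [PSI+] strains usually look diffuse with Sup35NM-mCherry, so s is usually low, and U can approach one even when L is zero. Counting more colonies does not remove that bias. Nor does showing that the fusion enhances suppression or induces the prion, since those tests do not measure s. Why mCherry fails is unresolved, but the procedure follows regardless.

1. Raise s by using Sup35NM-GFP. This is the main correction. For red, Sup35NM-TagRFP-T with a Leu-Asp linker gives similar foci, on the evidence of images in one background. Both increase toxicity in [PSI+] cells.
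2. Check detection where the answer is known. Induce the [PSI+] parent and a matched [psi-][pin-] strain beside the colonies, using 50 µM copper sulfate for a CUP1 construct, and compare fractions of cells with foci.
3. Require any other reporter to match GFP in the parent and remain diffuse in the negative. If neither shows foci, check induction and the parent's status.
4. Restore the term we set aside. Both recommended fusions induce aggregates in [psi-][PIN+] cells, which could conceal a loss, so include that control. Rings signal new aggregation, but dots may be old or new.
5. Resolve this in uninduced cells. Carriers show suppression that disappears after three passages on 4 mM guanidine hydrochloride.

Rescore any mCherry negatives with GFP, and estimate L as the number of confirmed [psi-] colonies divided by forty.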